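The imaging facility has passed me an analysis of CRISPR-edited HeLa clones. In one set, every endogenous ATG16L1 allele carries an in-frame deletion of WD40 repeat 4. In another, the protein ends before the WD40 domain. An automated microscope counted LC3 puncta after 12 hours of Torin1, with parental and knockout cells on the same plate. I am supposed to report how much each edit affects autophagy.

The in-frame edit leaves six blades of a seven-bladed propeller. That remnant can block FIP200 binding elsewhere and nearly abolish lipidation, so I expect these clones to fare worst, without implying any special role for repeat 4.

The truncated clones could look normal by 12 hours despite starting hours late. I will request counts at 0, 1, 3, 6, 12 and 24 hours, with and without bafilomycin, and compare long-lived protein turnover directly across untreated clones. Published findings conflict, so I must verify both the delay and any basal defect here.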